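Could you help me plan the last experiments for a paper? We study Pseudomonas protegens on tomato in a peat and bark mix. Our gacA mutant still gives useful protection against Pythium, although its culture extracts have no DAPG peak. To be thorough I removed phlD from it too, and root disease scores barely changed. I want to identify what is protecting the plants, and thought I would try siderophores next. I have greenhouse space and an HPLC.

Keep DAPG on your list, because neither mutation excludes it. PhlD makes phloroglucinol, and PhlABC converts that to DAPG. Losing GacA can shut down the first step while leaving enough of the later ones. If the mix, roots or other microbes provide phloroglucinol, both your strains could make DAPG in pots and none in culture. Extra pots of the same strains would not reveal this.

1. Block the pathway after phloroglucinol. Delete phlA in your gacA mutant, in frame to preserve expression of the following genes. This is the strain that matters most.

2. Compare gacA, gacA phlD and gacA phlA together on tomato, with a control lacking bacteria. Use your usual mix, since sterilizing or replacing it could remove the precursor source.

3. Grow the three strains on agar with and without 50 µg/mL phloroglucinol. Measure Pythium inhibition and DAPG by HPLC. Include solvent and phloroglucinol-only plates, and lower the dose if it inhibits by itself.

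4. Interpret pots and plates together. If only gacA phlA protects less, and feeding restores DAPG in the other two strains but not in that one, DAPG is probably being made from external precursor. If both deletions reduce protection in this comparison, internal synthesis in the pots is likely. If neither does, DAPG is probably dispensable under your conditions, and siderophores are a sensible next candidate.

5. Confirm any phlA effect by complementation, and count bacteria on roots to check that poor colonization does not explain it. Assay the root zone for phloroglucinol and DAPG. If you test whether a neighbor can feed your strains, choose a donor that cannot make DAPG itself.

Those root zone measurements are worth the effort. Support for this route is limited to one strain in one mix, with soil production inferred from mutants and the precursor's source unknown. Until you have the new data, write that phlD is dispensable in the gacA background and that DAPG's role remains unresolved.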